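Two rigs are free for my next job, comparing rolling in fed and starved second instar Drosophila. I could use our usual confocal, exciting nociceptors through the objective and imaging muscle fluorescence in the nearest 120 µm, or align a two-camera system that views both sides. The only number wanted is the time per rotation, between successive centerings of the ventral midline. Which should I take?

The confocal stimulates and watches from one side, which can skew what is seen whenever the subject orients to the stimulus. Larvae do roll toward nociceptive input, and some 80% of my movies should show the facing muscles contracting, probably because the nearer nociceptors receive more light. For a study of relaxation, I would consider driving the Goro command neurons to get both views.

But that imbalance matters only if my measurement depends on which phase is visible. Both sides of a larva complete a turn in the same time, so a second camera would give the same number. I will use the confocal as usual, at 60 frames per second, and time the midline's return.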